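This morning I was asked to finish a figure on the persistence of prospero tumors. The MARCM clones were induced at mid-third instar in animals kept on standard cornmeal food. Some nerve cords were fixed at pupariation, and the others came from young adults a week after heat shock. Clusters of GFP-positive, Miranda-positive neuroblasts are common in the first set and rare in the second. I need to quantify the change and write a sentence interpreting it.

Late induction and a week's wait would worry me if these animals had stayed larvae. In that setting, prospero neuroblasts linger in a quiescent-like state, and many keep Miranda but lose GFP, so tumors only seem to vanish. These flies went through metamorphosis, however, when most late-induced tumors really are eliminated by differentiation.

I will therefore score the marked neuroblast clusters as usual and plot the proportion of animals bearing them at each stage. My sentence will say that most tumors did not persist into adulthood, consistent with differentiation during metamorphosis.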